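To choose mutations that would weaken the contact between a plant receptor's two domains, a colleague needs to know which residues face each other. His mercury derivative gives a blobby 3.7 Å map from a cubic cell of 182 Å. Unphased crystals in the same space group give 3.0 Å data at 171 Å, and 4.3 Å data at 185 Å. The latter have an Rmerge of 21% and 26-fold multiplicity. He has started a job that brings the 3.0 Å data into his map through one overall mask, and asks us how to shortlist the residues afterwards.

The shortlist needs reliable side chains, and this job may never provide them. The 171 Å cell is 6% shorter than the derivative's, which can signal that the domains have rotated or bent. Cross-crystal averaging assumes matching density inside the mask, and refining one rigid operator cannot make two conformations match. He should average first with the 185 Å crystal, only 1.6% different, and save the sharper data for later.

1. Assess that crystal by its outer-shell I/σ and by Rpim ≈ Rmerge/√(multiplicity − 1). Here 21%/5 gives about 4%, which is respectable.
2. Improve the mercury map by density modification, fit provisional helices and construct a mask around them.
3. Put both sets on the same indexing convention. Give DMMULTI only amplitudes and sigmas for the partner, start with the molecule in the same orientation and position relative to the symmetry axes, and let the operator refine.
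4. Look for joined-up density and additional helices or strands. These should allow domain assignment and rough docking of homologues, although one domain may stay poor. He should not pick mutations from this map.
5. Extract the averaged density of each domain and use the pieces separately for molecular replacement against the 3.0 Å data. Density avoids the mistakes in a rough model. If a piece searches badly, he should suspect a hinge within it.
6. Examine borderline hits in context. A top solution with a Z-score near 6 may be correct if it adjoins the securely placed domain.
7. Calculate phases from both placements, build fully only if both domains become interpretable, and confirm with Rfree.

He can then list contacting residues, remembering that shrinkage may have altered the interface itself. This route rests on slender evidence and the percentages are not cutoffs, so he should keep his current output and compare the connectivity of the two maps.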